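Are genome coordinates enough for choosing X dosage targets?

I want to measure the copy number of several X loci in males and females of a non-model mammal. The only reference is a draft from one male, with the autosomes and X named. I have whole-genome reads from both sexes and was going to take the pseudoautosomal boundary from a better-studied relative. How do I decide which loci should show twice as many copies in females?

Measure their linkage first. A male assembly with no named Y can carry megabases of Y inside X or an autosome, so females may lack your locus entirely, whatever the relative's boundary suggests.

Normalise each individual's read depth to its autosomes, retain uncovered sites, and divide female by male depth in local windows. Expect about two for X-specific sequence and one for pseudoautosomal sequence. Treat anything under roughly 0.3 as possible Y, and confirm it by male-specific PCR. Mismapped reads can lift true Y above that threshold, so test doubtful loci too.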